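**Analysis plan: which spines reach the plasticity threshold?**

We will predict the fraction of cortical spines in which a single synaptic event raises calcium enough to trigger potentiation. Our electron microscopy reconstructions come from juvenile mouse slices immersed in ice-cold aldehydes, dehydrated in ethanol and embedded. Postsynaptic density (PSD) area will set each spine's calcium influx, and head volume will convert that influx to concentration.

Before applying the threshold, we will multiply head volumes by 1.81 (diameters by 1.22) and retain the measured PSD areas. This preparation can shrink heads without changing PSDs, so raw geometry could nearly double calcium rises and push too many spines over threshold. Uniform enlargement would instead overstate influx by about half.

Because published findings conflict, we will check each structure's provisional factor against high-pressure-frozen tissue, splitting samples from additional mice between both preparations. We will report the predicted fraction with and without correction.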